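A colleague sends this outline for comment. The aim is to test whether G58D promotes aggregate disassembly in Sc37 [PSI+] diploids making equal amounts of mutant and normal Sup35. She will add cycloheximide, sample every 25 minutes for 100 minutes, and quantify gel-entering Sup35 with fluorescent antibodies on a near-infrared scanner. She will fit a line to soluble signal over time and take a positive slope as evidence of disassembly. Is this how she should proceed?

Each point on such a curve is the soluble protein left by the balance of release from aggregates and removal from the pool. In wild-type Sc37 cells the pool shrinks once translation stops, probably because capture by aggregates outpaces release. G58D at 1:1 removes the decline. A better scanner and more time points do not change this, so the proposed slope test could reject a mutant with a real effect.

I recommend three changes.

1. Run a matched wild-type Sc37 strain through the same time course. This matters most, because it supplies the baseline for her background and promoter.
2. Include aliquots heated to 100°C to confirm that total Sup35 holds. If it does not, check for degradation or sample loss.
3. Add a mutant culture given both cycloheximide and guanidine hydrochloride to inhibit Hsp104, trying 3 mM first.

At the final time point, calculate R = soluble after / soluble before. Drop the requirement for a positive slope, and accept a mutant R that exceeds wild type and is lowered by guanidine as indirect evidence of enhanced disassembly.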